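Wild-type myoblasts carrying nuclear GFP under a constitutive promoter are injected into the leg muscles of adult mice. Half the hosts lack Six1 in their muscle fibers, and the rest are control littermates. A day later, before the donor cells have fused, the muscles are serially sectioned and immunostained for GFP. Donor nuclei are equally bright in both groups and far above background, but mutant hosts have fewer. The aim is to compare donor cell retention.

An observed count equals the cells present in the sampled tissue multiplied by their chance of detection. That chance can differ between genotypes when a mutation lowers the marker within each cell, pushing some below threshold. Here the counted cells are wild type, and their constitutive GFP is equally bright in either host. Detection therefore cancels from the ratio. Keep the standard stain, sample both groups alike, and divide each animal's estimated donor total by the number injected. The mutant mean divided by the control mean gives relative retention.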